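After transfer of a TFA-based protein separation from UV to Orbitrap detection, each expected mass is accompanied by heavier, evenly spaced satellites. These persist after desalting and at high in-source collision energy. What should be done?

Measure the spacing on the deconvolved spectrum first. The likeliest cause is TFA adduction, in steps of 114 Da. Desalting cannot remove it because the mobile phase supplies more, and on Exactive-type instruments it can survive even maximum in-source energy.

If the spacing is 114 Da, enable All Ion Fragmentation at its lowest energy (about 10 eV), if available. This activates ions in the gas-filled collision cell, which can shed adducts more effectively than the source and may let you keep the TFA method. The benefit may vary with instrument and protein, so compare runs with it on and off, checking for fragments and, with glycoproteins, sialic acid loss (291 Da).

If adducts remain, keep it on and replace TFA entirely, since lowering or blending it tends to leave them. Use 0.05% difluoroacetic acid (0.1% if separation suffers), which retains much of the peak shape but can add 96 Da adducts, or 0.1% formic acid, which gives cleaner spectra but broader peaks. Expect earlier elution and adjust the gradient. TFA lingers, so use fresh bottles, flush the lines and column thoroughly, and clean the ion transfer tube. If the separation depends on TFA, try 0.02% with 0.1% formic acid for better signal, and raise the transfer tube temperature in 25 °C steps to about 350 °C.

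Steps of 98 Da suggest sulfate or phosphate, which cling to basic proteins through desalting. Steps of 22 or 38 Da indicate sodium or potassium, and about 53 Da indicates iron. Since the samples have been desalted, suspect the solvents or an LC previously used with salt buffers. Change to fresh MS-grade solvents, wash the system with warm water with the column and spectrometer disconnected, and passivate it according to the manufacturer's instructions if iron is present.

Covalent modification would also survive both treatments. Steps of 16 Da indicate oxidation, which can occur in the source, so lower the spray voltage and replace a worn needle. Steps of 43 Da suggest carbamylation from urea, and 162 Da suggests glycation or glycoforms, which belong to the sample.

The quickest discriminator is fresh myoglobin run with the same method. Satellites on the standard implicate the eluent or instrument, while a clean standard points towards the samples. Adducts and source oxidation also coelute exactly with the parent, whereas existing modifications often shift retention slightly.

If nothing works, keep the TFA separation, collect and dry the peaks, and infuse them in 50% acetonitrile with 0.1% formic acid.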